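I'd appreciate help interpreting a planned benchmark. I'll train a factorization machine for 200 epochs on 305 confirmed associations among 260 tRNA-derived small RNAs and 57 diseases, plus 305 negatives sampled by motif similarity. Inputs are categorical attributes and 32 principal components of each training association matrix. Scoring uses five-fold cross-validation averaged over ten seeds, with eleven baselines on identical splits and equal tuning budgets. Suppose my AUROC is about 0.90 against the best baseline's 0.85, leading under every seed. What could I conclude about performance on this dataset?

Let's start with what factorization machines were built for, which is sparse recommendation data where users and items recur often enough to learn their interactions. We have about five associations per disease but only 1.2 per RNA, so holding out a positive often empties that RNA's training row. Our model does have categorical attributes shared among RNAs, though, along with disease information, so it can still learn. Because the principal components come from each training matrix, held-out associations don't leak in through them. Sparsity mainly limits how much success we can credit to individual RNA association profiles.

Next we should look at the negatives. Recommendation benchmarks with explicit ratings have observed dislikes, whereas we have untested pairs chosen by motif similarity. That rule could make the classes easier to separate and appreciably affect the absolute AUROC. Every baseline faces the same pairs, however, so the comparison holds for the task we defined.

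Could five folds be deciding the winner? We train on 244 positives per fold, against about 275 with ten folds. That modest increase might move everyone's scores, but reversing the ranking would require a baseline to gain more than 0.05 relative to our model. With equal tuning and a lead under every seed, that is unlikely. The seeds reuse the same associations, so they show stability within this dataset without being ten independent confirmations.

We can conclude that our model outperforms all eleven baselines on this dataset under this protocol, by about 0.05 AUROC over the best. It ranks a held-out confirmed association above a sampled negative about 90% of the time, compared with 85%. We should state the sampling rule alongside that result, since it does not measure precision across all possible pairs or performance on new diseases.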